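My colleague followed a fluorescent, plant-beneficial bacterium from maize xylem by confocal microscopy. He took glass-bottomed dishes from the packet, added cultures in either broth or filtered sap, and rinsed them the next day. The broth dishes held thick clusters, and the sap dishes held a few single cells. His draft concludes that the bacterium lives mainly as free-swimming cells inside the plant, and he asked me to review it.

The dishes came straight from the packet, so the cells met bare glass where the plant would offer a cellulose-rich wall. A xylem bacterium can stick to glass in broth yet attach poorly in sap, and even excellent optics cannot recover cells that were rinsed away. His conclusion may be a false negative.

He should repeat the imaging on dopamine-conjugated carboxymethyl cellulose before trying denser or older cultures. The conjugate goes into water at 20 mg/mL, with 20 µL of 1 M NaOH per mL. It sits in the dishes overnight at 37°C and is rinsed three times. A water contact angle near 15° indicates successful coating.

I would include 0, 5 and 10 mg/mL too, each in both liquids, with growth readings and cell-free dishes for background fluorescence. He should measure the covered fraction of at least ten fields per condition and repeat with independent cultures.

A severalfold increase is plausible, though unestablished for his strain. If clusters appear in sap without extra growth, the surface was limiting and the draft's claim must go.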